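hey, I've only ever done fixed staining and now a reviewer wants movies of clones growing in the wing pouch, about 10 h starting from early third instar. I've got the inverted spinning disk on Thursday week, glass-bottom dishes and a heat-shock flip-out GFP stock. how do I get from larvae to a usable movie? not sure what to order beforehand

Culture the discs under a porous membrane in Grace's with low ecdysone, and rehearse once before Thursday week.

1. Order Grace's medium, FBS, penicillin/streptomycin, 20-hydroxyecdysone, adenosine deaminase (ADA), polycarbonate filters (about 8 µm pores), double-sided tape and fine forceps. Check that your stock carries hs-FLP, and set up flies now.
2. Collect eggs for four hours on the Monday before imaging and keep them at 25°C.
3. At 48 hours, heat shock in a 37°C water bath for about 10 minutes. Try 5 and 15 minutes too, aiming for well-separated clones.
4. On Thursday, make Grace's (pH 6.7) with 5% FBS, 1% antibiotics, 20 nM hormone and 8.3 ng/ml freshly diluted ADA. Discs this young can slow down while looking healthy, and ADA clears adenosine, which can inhibit division. The benefit and best dose are uncertain, so compare late clone growth with and without it when you rehearse.
5. At 76 to 80 hours, rinse larvae briefly in 70% ethanol, then water, and dissect in medium without touching the pouch.
6. Place discs apical side down inside a punched tape spacer on the glass, stick the filter over them and add 2 ml of medium. Thin 0.7% low-melting agarose is an alternative.
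7. Image five or more discs at 22°C (or 25°C if it works in rehearsal) and 40x, with 1 µm steps every 10 minutes, low power and focus lock.

Expect roughly one division per cell, so pool clones across discs. Keep an unimaged dish to check for light damage, and bring spare larvae.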